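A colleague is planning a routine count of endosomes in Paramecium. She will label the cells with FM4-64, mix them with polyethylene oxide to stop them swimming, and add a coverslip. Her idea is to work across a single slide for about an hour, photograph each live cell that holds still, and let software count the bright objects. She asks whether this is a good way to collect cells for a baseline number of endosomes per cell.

A hasty count could include compartments that formed on the slide. Live Tetrahymena thermophila mounted in polymer can develop apparent multivesicular phagosomes that accumulate FM4-64. Limited, qualitative evidence indicates that they grow more common with time and are especially evident in polyethylene oxide. In Paramecium this is only a risk, but the precautions are cheap.

She should look through the dye images before running the software, photograph early, and note each slide's age. She should also mount half of one labeled culture while the rest swims. At roughly 10, 30 and 60 minutes, she can score 30–50 cells for bright multivesicular bodies on that slide, and as many on a new mount. Normal food vacuoles are no reason for rejection.

If the bodies stay rare, her sampling can stand. If both mounts show them equally often, she should check unlabeled and polymer-free cells before blaming the preparation. If only the older slide accumulates them, she should first change slides sooner, keeping selection of cells with few or none as a fallback whose benefit to accuracy is unproven.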